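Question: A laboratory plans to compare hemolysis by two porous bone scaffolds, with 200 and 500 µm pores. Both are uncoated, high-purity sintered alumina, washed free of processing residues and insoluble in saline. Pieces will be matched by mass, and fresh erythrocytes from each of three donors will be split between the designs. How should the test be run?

Model answer: Donor variation is the obvious concern, but every donor supplies both groups.

Scoring a long-term implant in a short test does raise the possibility of mistaking delay for absence. In certain mutant mice, for example, an implantation signal fails on the normal day only because the uterus becomes receptive late. Reactive silicate scaffolds can likewise pass at one hour and lyse cells by 24, probably by steadily altering the medium.

That requires a material that keeps reacting, and clean alumina is inert in saline. The ordinary short assay is therefore suitable. Incubate triplicates for one hour at 37 °C with saline and water-lysed controls and scaffold blanks. Clear the supernatants, read hemoglobin at 541 nm, and class values below 2% as non-hemolytic.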